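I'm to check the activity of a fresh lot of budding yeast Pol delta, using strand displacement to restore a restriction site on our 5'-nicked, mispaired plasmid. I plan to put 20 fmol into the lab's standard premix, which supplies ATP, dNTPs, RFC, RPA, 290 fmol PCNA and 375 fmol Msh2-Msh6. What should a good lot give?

The premix holds a second customer for something my enzyme needs. With supply fixed, a healthy enzyme can then look weak. I'm reminded of drug export through OCT1, which another substrate can slow, possibly by tying up the transporter from inside. Msh2-Msh6 may tie up PCNA likewise, and I could reject good polymerase.

The mechanism isn't settled, but the outcome is known. At about 1.3 per PCNA trimer, Msh2-Msh6 leaves almost no displacement product, through its PCNA interaction and regardless of mispair binding. Exo1 or Rad27 would revive the yield, but I'd then be measuring repair. I'll make the premix without Msh2-Msh6, and look for cut DNA with one normal fragment and one held back by its flap.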